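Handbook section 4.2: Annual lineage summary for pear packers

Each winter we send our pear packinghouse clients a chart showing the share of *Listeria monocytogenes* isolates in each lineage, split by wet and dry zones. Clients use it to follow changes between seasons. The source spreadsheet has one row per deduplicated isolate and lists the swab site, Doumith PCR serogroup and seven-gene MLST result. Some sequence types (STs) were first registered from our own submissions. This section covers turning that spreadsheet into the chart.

1. Confirm the lineage of every novel ST from its sequences before counting anything. Some lineage III strains carry ORF2819, the IIb marker, and lineage III can be common in packinghouses. Converting every IIb to lineage I can therefore inflate that bar at the expense of lineage III.
2. Look for close relatives first, because this saves work. Established STs keep their known lineage. A new ST sharing six alleles with a member of an established clonal complex normally takes that complex's lineage.
3. For the remainder, concatenate the seven sequences, align them with references from all four lineages, and build a neighbor-joining tree. Assign only isolates that cluster clearly. Weak support or disagreement among loci calls for genome sequencing.
4. Where tree and serogroup conflict, chart the tree's answer, since it reflects ancestry. Keep the PCR pattern in its own column without inferring a serotype.
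5. Calculate each zone's shares, showing pending isolates as "lineage unconfirmed." Apply no blanket correction, because IIb usually does mean lineage I and no general error rate is known.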